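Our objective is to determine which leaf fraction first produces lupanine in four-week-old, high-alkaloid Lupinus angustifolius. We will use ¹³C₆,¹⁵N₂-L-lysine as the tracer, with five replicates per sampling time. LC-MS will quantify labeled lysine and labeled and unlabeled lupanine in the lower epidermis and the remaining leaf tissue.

Fractions will come from leaves fed whole through the petiole, then peeled and frozen at 0, 6, 10, 18 and 24 hours. Isolated peels could appear falsely inactive, as B5 feeding medium leaves them almost devoid of alkaloids within six hours, through an undetermined mechanism.

At each time we will compare labeled lupanine and percent labeling, calculated as 100 × labeled/(labeled + unlabeled), using labeled lysine to assess precursor supply. Feeding cannot exclude rapid import, so we will assign the source where labeling, pathway gene expression and mass spectrometry imaging agree.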